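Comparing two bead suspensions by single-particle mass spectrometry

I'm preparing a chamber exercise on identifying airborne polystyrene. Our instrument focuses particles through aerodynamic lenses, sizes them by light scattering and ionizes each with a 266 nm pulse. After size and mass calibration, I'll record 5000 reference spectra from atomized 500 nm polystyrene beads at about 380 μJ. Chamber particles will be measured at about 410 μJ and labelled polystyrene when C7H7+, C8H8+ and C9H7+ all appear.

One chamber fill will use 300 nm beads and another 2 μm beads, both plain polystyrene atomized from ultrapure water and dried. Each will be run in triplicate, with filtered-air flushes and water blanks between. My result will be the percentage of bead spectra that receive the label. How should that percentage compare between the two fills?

A 2 μm bead has about 300 times the mass of a 300 nm bead, and neither matches the 500 nm reference, so it is worth asking whether they will yield the same ions. For size to change your result substantially, one of the three markers would have to disappear from many spectra. A change in peak heights alone would not affect the label.

The small beads have ample material. Each weighs roughly 15 femtograms and contains on the order of a hundred million styrene units, and 300 nm is within the usual working range of these instruments. The large beads may be only partly ablated, but they are polystyrene throughout, so whatever portion is removed has the same chemistry. Which fragments form depends mainly on that chemistry and on the laser fluence. Both fills receive the same 410 μJ, only about 8% above the reference setting, which is small beside the variation particles experience by crossing different parts of the beam. Drying the beads and using ultrapure water also leaves little coating to alter ionization.

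Size does affect lens transmission, optical detection and hit rate, so one fill may take longer to produce the same number of spectra. However, your denominator is recorded bead spectra, and beads that are lost or missed never enter it. A few weak or heavily fragmented spectra will fail the rule in either fill, and your triplicates will show that scatter.

The percentage labelled should therefore be high and broadly similar for the two fills, close to what the same rule gives for your 500 nm reference spectra.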